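A hasty reader takes an unchanged Western band to mean that a drug did nothing. But if the antibody accepts a protein bearing either one phosphate or two, the drug can convert much of the double form to the single while the band holds steady.

Averaged light-scattering spectra of antibiotic-treated bacteria invite a similar mistake. Some susceptible cells shift one way and some the other, leaving a mean that suggests resistance. In each case, opposite movements have been added before anyone looks.

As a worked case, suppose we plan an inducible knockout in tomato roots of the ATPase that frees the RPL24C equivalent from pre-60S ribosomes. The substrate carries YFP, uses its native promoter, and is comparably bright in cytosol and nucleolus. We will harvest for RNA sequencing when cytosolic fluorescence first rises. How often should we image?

The trigger is another such sum. The tag, like the antibody, reports two forms, here free and particle-bound, and these may diverge as the bacteria do. In Arabidopsis, whose RPL24C-YFP also starts strongly cytosolic, a release block lowers the signal although particles retain the protein. The reason is unknown, so tomato is only under suspicion, but we might wait for a rise that never comes.

Choose the reporter before the timetable. Tag the tomato counterpart of NOG1-1 with YFP at its N terminus, since in yeast this factor departs only after the substrate. Verify that it is nucleolar in uninduced roots. Pilot daily imaging around day three at constant settings, scoring background-subtracted cytosolic gain. Mass spectrometry of cytosolic 60S fractions should show both factors enriched. If it does, time the harvest by the new reporter's first clear rise.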